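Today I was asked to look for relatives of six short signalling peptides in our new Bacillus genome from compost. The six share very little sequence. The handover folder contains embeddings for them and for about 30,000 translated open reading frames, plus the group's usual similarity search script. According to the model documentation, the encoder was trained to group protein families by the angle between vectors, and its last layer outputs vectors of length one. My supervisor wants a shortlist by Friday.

The script ranks by cosine, so I should consider whether that matters. With mean-pooled ESM-1b vectors, cosine can miss a short, divergent peptide in a whole genome whichever query is used. There I would rank by Manhattan or Euclidean distance without normalizing. The suspected reason is that cosine throws away informative differences in vector length.

This encoder has no such differences to throw away. Every output has length one, and it was trained to put family information into direction. For unit vectors, squared Euclidean distance equals 2 − 2 × cosine similarity, so switching to Euclidean would give me an identical list. I will keep the script as it is.

Reports on metric choice are mixed across labs anyway, so I will run the ordinary positive control and see whether the known peptides find each other in the top five against a full genome, with self-matches removed. If they do, I will sort by descending cosine, pick the candidates that several queries agree on, and examine their neighbouring genes before Friday.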